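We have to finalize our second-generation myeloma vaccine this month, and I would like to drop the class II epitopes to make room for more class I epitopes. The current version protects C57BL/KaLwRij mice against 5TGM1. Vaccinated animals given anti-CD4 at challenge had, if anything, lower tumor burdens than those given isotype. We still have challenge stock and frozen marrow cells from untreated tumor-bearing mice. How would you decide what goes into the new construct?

Stain that stock and the marrow tumor cells for CD4 before cutting any epitopes. Even plasma cell tumors may express it, in which case your antibody could have suppressed the myeloma and concealed a loss of helper protection. Use the depleting clone with Fc block, viability dye, an isotype and splenocytes as the positive control, and gate out host lymphocytes.

Then compare anti-CD4 with isotype in unvaccinated mice. Slower growth could reflect direct action or regulatory T cell removal. Persistence in T cell-deficient hosts favors the former.

If the myeloma stains, subtracting that effect won't reliably repair your data. Transfer negatively selected T cells from vaccinated or control donors, with and without CD4 cells, into naive recipients before challenge, first confirming that complete immune transfers protect.

If it doesn't stain, compare protection, meaning control minus vaccinated mean log burden, under isotype and depletion.

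Meanwhile, treat the CD4 role as undetermined and keep the epitopes. Depletion at challenge also leaves their value during priming untested.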